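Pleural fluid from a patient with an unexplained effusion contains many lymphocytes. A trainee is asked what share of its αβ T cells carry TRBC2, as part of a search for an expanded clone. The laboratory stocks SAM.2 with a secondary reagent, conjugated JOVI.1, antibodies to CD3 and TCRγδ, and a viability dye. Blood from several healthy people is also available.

**1. Why might counting SAM.2-positive cells mislead?**

Used indirectly, this clone can score fewer TRBC2+ cells than JX1.1, sometimes by twenty percentage points or more. Dividing by single positives does not cure this. If 100 cells comprise 40 TRBC1+ and 60 TRBC2+ cells, and 20 of the latter are missed, that calculation gives 40/80, or 50%, instead of 60%.

**2. Could the trainee count JOVI.1-negative cells instead?**

No. Treating TRBC1-negative αβ cells as TRBC2+ is only a fallback for healthy cells with two clean peaks. A tumor in this fluid might express neither chain, and TRBC1 staining alone can generate artificial dim subsets in patients without T cell cancer.

**3. What should the trainee do?**

Combine both antibodies, verify secondary specificity and undiminished JOVI.1 staining, and gate live, single CD3+TCRγδ− lymphocytes. Reports on SAM.2 are mixed, so run the healthy bloods first. Require two separate clusters and no more than about 3% double negatives, changing the TRBC2 clone if necessary. Then stain the fluid and express each quadrant as a percentage of all αβ T cells.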